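Dear student,

An organoid researcher would naturally assume that a gel which barely supports blood vessel networks alone is a poor choice. Yet around a brain organoid, dense gel degrades and delivers vessel cells to the tissue, where they connect.

Likewise, lipid-anchored bonds between membranes can seem immobile when only thermal motion stirs them. Open water blisters between the membranes, and the stretched bonds slide aside intact. The mechanisms differ, but each simple test omits the circumstance that brings out an ability.

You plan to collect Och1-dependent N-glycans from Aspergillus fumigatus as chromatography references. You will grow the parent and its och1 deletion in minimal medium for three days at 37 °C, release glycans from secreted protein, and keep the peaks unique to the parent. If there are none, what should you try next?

Your medium is another stripped-down setting, and may lack whatever calls the pathway into use, as the gel lacked its organoid. Indeed, the parent makes no detectable Och1-dependent glycans there, probably because the gene is poorly expressed. You could abandon a perfectly good source.

Sabouraud broth does bring them out, although nobody knows which ingredient matters. Repeat in both media, using one broth batch, and process uninoculated broth too. Add a mutant complemented with och1 under the constitutive gpdA promoter. If only that strain gives extra peaks, the enzyme works and you should try other media. Collect the parental peaks that are absent from mutant and blank and restored by complementation.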